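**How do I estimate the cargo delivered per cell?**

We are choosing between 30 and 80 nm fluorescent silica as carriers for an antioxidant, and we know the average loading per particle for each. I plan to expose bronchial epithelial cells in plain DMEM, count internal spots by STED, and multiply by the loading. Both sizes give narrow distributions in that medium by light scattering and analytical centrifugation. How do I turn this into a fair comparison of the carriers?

Your cargo estimate needs countable images, so first add 10% fetal bovine serum to the exposure medium. In plain DMEM, silica can gather into micrometre-sized masses on cells even when both of your suspension tests look excellent. These masses saturate the photodiodes and lack the intensity dips needed for splitting, while reducing excitation loses single particles. You would have no valid count to multiply. Serum prevents such masses, probably by coating the particles with protein.

1. Match the carriers by number, using N = C/(ρπd³/6), with mass concentration C, electron microscopy diameter d, and density ρ near 1.8 g/cm³. Start at 9 × 10¹⁰ particles/mL, about 2.3 µg/mL for 30 nm and 43 µg/mL for 80 nm.
2. Dilute freshly into complete medium, and replace the growth medium with 1 mL per well of a 12-well plate. Incubate for five hours at 37 °C under CO₂, wash twice, and fix.
3. Inspect a membrane-stained pilot coverslip for each carrier. Look for discrete spots, lower the dose if clumps remain, and check membrane integrity by lactate dehydrogenase release. The evidence for these conditions is narrow, and your cargo may alter the particle surface.
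4. Record whole-cell stacks with 30 nm pixels and 130 nm steps. Deconvolve, apply Otsu thresholds and watershed, and count objects wholly within the filled membrane outline.
5. Convert objects to particles. For an agglomerate of width w, calculate w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. Blur inflates widths and bleaching hides dim particles, so these estimates are rough.
6. Multiply each model's total per cell by the loading, assuming the cargo stays attached until uptake.

Report a cargo range for each carrier, labelled as delivery with serum. The smaller carrier's range may span tenfold or more. If the ranges overlap, these images cannot rank the carriers.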